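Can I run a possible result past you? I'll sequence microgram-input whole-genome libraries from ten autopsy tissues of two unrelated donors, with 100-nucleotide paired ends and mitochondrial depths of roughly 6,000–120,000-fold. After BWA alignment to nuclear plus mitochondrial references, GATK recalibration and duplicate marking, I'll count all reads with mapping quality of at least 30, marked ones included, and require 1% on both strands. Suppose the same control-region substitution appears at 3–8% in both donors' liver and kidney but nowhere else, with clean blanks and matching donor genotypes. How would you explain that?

Let's start with what separates liver and kidney from the other tissues, apart from the variant. One difference is mitochondrial copy number, so reads from nuclear copies of mitochondrial DNA won't cancel between tissues. But a nuclear copy contributes reads at about nuclear depth, probably tens, whereas 3% means 180 reads at our lowest depth and 3,600 at our highest. It would also show most strongly in tissues with few mitochondria. Liver and kidney are rich in them, so both size and direction argue against this.

Next, we've kept marked duplicates, and amplification could differ between libraries. At these depths on a 16.6-kilobase circle, many independent fragments share endpoints by chance, so keeping them is reasonable. Microgram inputs supply so many templates that one amplified error could hardly reach 3%, let alone at the same position in four samples.

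We might also wonder whether these organs suffer more postmortem damage. Such damage usually spreads across many sites and often shows strand or read-orientation bias. It would have to convert several percent of molecules at one base while sparing similar bases, which is implausible. Ordinary sequence-context errors should appear in the other eight tissues too.

So we would read this as real, recurrent, tissue-specific heteroplasmy. Since two unrelated people show the same distribution, chance drift is a poor explanation. Most likely the substitution arises independently, or is present at trace levels, and expands in liver and kidney because it favours replication or maintenance of those molecules there. Its control-region location fits that, although tissue-specific mutation at a hotspot could also contribute, and these data don't prove selection. We'd confirm it by digital PCR on fresh extracts, then test more donors across ages to see whether it accumulates.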